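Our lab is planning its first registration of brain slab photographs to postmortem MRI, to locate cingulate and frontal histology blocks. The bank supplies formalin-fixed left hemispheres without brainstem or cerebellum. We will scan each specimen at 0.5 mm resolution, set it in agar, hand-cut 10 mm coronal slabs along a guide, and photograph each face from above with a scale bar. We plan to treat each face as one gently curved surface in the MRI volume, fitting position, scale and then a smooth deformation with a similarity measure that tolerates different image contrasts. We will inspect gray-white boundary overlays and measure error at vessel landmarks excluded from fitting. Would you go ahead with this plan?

The plan depends most on each cut face remaining one continuous piece of anatomy between scanning and photography. A smooth deformation can absorb bending and slight compression, but it cannot describe pieces that move independently.

There is a plausible way for that to happen. As a matter of known anatomy, anterior coronal slabs contain a temporal pole that has no tissue bridge to the frontal lobe in that plane. If this island slid or rotated on the photographic table, the fit could distort neighboring frontal cortex while trying to bring it back. Here, however, the tissue is fixed and set in agar before cutting, which should hold such islands approximately in place. The cingulate and frontal targets also lie mostly within the main body of each slab. The other large pieces that could move separately, namely the opposite hemisphere, brainstem and cerebellum, are absent. Continuity is therefore the stronger expectation for the regions that matter.

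Hand cutting could instead leave steps that no gently curved surface would follow. With firm, supported tissue, a guide and 10 mm slabs, modest tilt and bowing are much more likely, and the model allows for both. Fixation shrinkage is also a weak objection, because the scan and photographs both show tissue that is already fixed. Differences in camera magnification are covered by the scale bar and fitted scale.

The remaining possibility is a convincing fit at the wrong depth, since the cingulate can look similar across neighboring coronal levels and a flexible warp can flatter an overlay. However, each face also contains frontal folds and often ventricular contours that change with depth, and 0.5 mm imaging resolves these well. The vessels withheld from fitting supply an independent measure of error, so the planned validation should expose this failure, as it should any consequential tissue movement.

None of these objections justifies changing the method. Success is likely, with the achievable accuracy to be established by the landmark measurements. The work should go ahead as planned.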